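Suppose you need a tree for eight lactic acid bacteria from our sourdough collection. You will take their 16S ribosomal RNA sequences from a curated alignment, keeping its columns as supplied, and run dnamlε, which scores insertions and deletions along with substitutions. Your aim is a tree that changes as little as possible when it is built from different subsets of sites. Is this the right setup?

Curated ribosomal RNA alignments are built by matching sequences to conserved secondary structure and reviewing the placement of bases and gaps. On such alignments, modeling indels improves agreement between trees made from separate sets of columns.

1. Confirm where the columns came from. When ClustalW aligns small families of simulated DNA, its mistakes cancel dnamlε's advantage in branching order even at about 94% identity, so gaps are best treated as missing there. Your columns are curated, and your aim is agreement.
2. Extract the eight rows without realigning them, to preserve the curators' work. Drop columns that now hold only gaps, since they contain no bases from your strains.
3. Divide the columns randomly into halves and run dnamlε on each, so that the two trees share no sites.
4. Count the groupings common to both trees, and average over many divisions, because any single division can be lucky.
5. Call the result consistency, since two halves can agree on a wrong tree.

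For these eight strains, use dnamlε with the gaps included.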